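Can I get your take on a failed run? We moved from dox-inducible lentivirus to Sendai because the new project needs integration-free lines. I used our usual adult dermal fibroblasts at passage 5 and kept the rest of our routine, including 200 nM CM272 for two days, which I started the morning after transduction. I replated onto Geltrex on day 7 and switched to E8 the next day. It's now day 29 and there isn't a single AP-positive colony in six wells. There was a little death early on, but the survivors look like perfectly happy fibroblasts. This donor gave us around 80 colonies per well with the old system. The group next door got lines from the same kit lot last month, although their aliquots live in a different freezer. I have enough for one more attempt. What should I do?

Repeat it without CM272, my leading suspect. It helps lentiviral reprogramming but can abolish colonies when added after Sendai. It induces interferon genes in fibroblasts, which probably stops the RNA replication Sendai needs to supply the factors. Extra wells are unlikely to help, and I wouldn't risk pretreatment and washout, since the antiviral state may linger.

Next likeliest is virus that lost titre in storage, so ask your neighbours for a never-thawed aliquot. Use mycoplasma-negative cells at 30 to 60% confluence and the recommended MOIs.

Stain a small spare well for Sendai antigen on day 3, alongside a CM272-treated one if virus allows. Loss of signal only with CM272 implicates the drug, while weak signal in both points to virus or delivery. Freeze surplus cells on day 7 so you can replate without more virus. If good virus still fails, or you want to keep CM272, try episomal plasmids, where 200 nM for 48 hours after transfection can raise yield.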